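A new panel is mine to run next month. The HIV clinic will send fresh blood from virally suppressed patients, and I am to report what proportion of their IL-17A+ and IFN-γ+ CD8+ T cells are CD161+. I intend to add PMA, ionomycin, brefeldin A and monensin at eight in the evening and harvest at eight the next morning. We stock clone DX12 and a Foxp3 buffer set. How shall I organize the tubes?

By morning, a smaller fraction will stain for surface CD161 than in unstimulated wells. If I put DX12 in with CD3 and CD8 out of habit, I can't assume a negative producer was negative the evening before. Adding it after permeabilization yields more positives, but on so little evidence that I want my own comparison.

I need four tubes from the same patient, covering stimulated and unstimulated cells with DX12 either before fixation or after permeabilization. For the latter, I'll surface-stain CD3 and CD8, fix, permeabilize, block Fc receptors, and add DX12 with the cytokine antibodies. Thirty minutes at 4°C in the dark suits the cytokines. Two washes in permeabilization buffer follow. I also need a viability check, fluorescence-minus-one gates and a normally CD161-negative population to watch.

Should the surface percentage prove steady across conditions, I'll change nothing. Should it sink, I'll switch only if late staining brings signal back and brings the conditions closer with clean negatives. I would report combined surface and intracellular CD161, without claiming it identifies the originally positive cells. If that fails, I'll measure CD161 before stimulation, sorting on it to link starting phenotype to cytokines.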